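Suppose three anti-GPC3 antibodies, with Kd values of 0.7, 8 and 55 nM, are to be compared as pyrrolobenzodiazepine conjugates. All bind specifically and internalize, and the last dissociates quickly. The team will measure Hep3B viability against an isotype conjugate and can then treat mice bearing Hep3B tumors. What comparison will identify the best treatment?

Start with a simple model in which survival at concentration C is exp[−(T + N)], where T is targeted killing and N is nonspecific killing. Isotype survival is exp(−N). Let T scale with occupancy, C/(C + Kd). At an illustrative 1 nM, occupancy is about 60% for the tightest antibody and 2% for the weakest. If N empties the well before T becomes appreciable, candidate and isotype curves coincide. This is probably why moderate GPC3 binders look unselective in culture.

A mouse adds distribution and clearance, which the equation lacks. Tight binders linger around vessels and circulate for less time, and the moderate binder controls tumors better at low doses. Antigen-driven trapping and removal is the best bet for why, ahead of epitope, size or antigen-independent elimination.

Finally, tumor response has a ceiling, so differences emerge only below it, often after a month. Hence compare the 55 nM conjugate, the best killer and isotype at molar equivalents of 3.6 and 1.2 mg/kg, equally loaded, for seven weeks. Lower the dose after a tie, and choose the tolerated conjugate whose low-dose control lasts longest.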